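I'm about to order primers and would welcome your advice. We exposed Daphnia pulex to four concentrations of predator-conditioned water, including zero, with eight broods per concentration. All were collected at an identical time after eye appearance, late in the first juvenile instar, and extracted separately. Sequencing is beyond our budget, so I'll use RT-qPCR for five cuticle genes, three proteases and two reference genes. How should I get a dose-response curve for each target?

Each Cq you measure will reflect both the dose and how close that brood was to shedding. Careful timing still lets broods straddle the entry into premolt, which can move expression more than the cue does. If high-dose broods trail, you could obtain a convincing curve from molt timing alone.

Add primers for kkv and nvd1, which both increase toward premolt, and run them on every extract. Confirm that your references are stable, then calculate each gene's level as mean reference Cq minus its own Cq.

Plot one marker against the other and look for intermediate and high groups. Count broods per dose in each group, and compare doses only where they are replicated within the same one. Report any broods left out.

Next, call the markers' first principal component phase, and compare linear models `~ phase + dose` and `~ phase` for each target. Show adjusted and unadjusted curves. Doses with no overlap in phase cannot be disentangled from timing.

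Staging by qPCR is untested, so try it first on untreated broods spanning the instar.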